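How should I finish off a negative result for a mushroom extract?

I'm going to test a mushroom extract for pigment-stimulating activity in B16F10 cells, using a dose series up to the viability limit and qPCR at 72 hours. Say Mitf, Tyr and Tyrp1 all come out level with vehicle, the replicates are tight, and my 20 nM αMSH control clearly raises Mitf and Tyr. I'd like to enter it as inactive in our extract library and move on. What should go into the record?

Retest it together with 0.2 nM αMSH before entering it as inactive. That dose does nothing alone, but giving it with an extract, known as priming, can reveal a rise in all three transcripts. A melanogenic extract can look just as you describe in monoculture, working control included. This is known from a single formulation, so the following run will tell you about yours.

1. Prepare five treatments in phenol red-free DMEM with 10% FBS: vehicle, 0.2 nM αMSH, your top non-toxic extract dose, both together, and 20 nM αMSH.

2. Harvest at 72 hours. For each gene, subtract the β-actin Ct to get ΔCt. Subtract the priming-only ΔCt from the combination's ΔCt, and take 2^(−ΔΔCt). Compare the single treatments with vehicle.

3. Make sure that 20 nM raises Mitf and Tyr, and troubleshoot if it doesn't. Tyrp1 need not rise. If 0.2 nM raises expression alone, lower it and repeat.

4. If the extract now works alone, you can drop priming. If only the combination works, use priming from here on.

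5. If neither responds, move to co-culture. Plate 1 × 10^6 HaCaT keratinocytes per well in a six-well plate, and add 2 × 10^5 B16F10 cells 24 hours later. After another 12 hours, apply extract or vehicle, without αMSH. Include the highest dose, which may be the only one to move Mitf and Tyr. All primers, including the reference pair, must leave human transcripts unamplified.

6. Back up a hit by measuring melanin after 3–5 days. Read medium at 405 nm, minus extract blanks. Heat pellets in 1 N NaOH with 10% DMSO for two hours at 80°C, read at the same wavelength, and normalize to protein.

For now, record "no transcript change alone at 72 hours". Update it to "active with priming" or "active in co-culture" if a retest responds, and to "inactive under all three conditions" if neither does.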